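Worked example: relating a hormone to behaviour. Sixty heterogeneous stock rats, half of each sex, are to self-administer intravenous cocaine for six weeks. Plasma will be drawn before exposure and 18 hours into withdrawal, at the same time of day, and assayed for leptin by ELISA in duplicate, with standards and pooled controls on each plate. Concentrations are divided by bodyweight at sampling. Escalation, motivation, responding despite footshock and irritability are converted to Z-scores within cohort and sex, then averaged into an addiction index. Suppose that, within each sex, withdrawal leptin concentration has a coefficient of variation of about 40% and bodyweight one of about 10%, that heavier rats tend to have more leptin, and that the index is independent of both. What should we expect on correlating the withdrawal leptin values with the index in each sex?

The quantity being correlated is a ratio, leptin concentration divided by bodyweight, so the first question is whether the division could introduce a relationship of its own. Ratios produce spurious correlations when the denominator is shared with, or related to, the other variable. If lighter rats scored higher for addiction, for example, dividing by weight would tend to give high scorers larger leptin values. Here, however, bodyweight is not a component of the index, and the index is independent of leptin and weight. Taking that in its ordinary joint sense, it is also independent of their ratio, and there is no underlying association to hide.

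The sizes of the variations offer further reassurance. With coefficients of variation of 40% and 10%, leptin dominates the ratio. For an illustrative leptin–weight correlation of 0.5, the ratio has a coefficient of variation of roughly the square root of (0.16 + 0.01 − 0.04), or 36%, and correlates with raw leptin at roughly 0.97. Division removes a little size-related variation and leaves the rats in much the same order.

Sex differences in weight and leptin could complicate a pooled analysis, but they cannot generate an association here, because the index is standardised within sex and the correlations are calculated separately.

The expected correlation is therefore about zero in both males and females. With 30 rats per sex, the sampling standard deviation of r is roughly 0.19, so about 95% of observed coefficients should fall between −0.36 and +0.36, and small values of opposite sign in the two sexes would be unremarkable. Raw and weight-normalised leptin should give essentially the same null result.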